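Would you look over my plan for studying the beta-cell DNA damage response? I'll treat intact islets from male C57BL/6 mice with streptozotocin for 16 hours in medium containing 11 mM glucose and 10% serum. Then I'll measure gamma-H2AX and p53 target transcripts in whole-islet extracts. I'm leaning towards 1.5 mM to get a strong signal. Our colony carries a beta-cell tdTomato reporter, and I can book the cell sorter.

The usual approach is to raise the dose until the signal is strong and credit it to beta cells because they take up streptozotocin through GLUT2. The flaw is that 1.5 mM for 16 hours kills nearly all cells in these islets. Your extract would come from a dead and dying mixture. How the non-beta cells are killed remains unexplained, but they do die. At 1 mM, the loss is specific to beta cells, so make that your intended dose and confirm it first.

1. Prepare matched groups with equal islet numbers for vehicle and 0.5, 1 and 1.5 mM streptozotocin. Make the solution immediately before dosing.
2. After 16 hours, recover the islets along with cells released into the medium, and disperse them to single cells.
3. Stain with FVS520 and add a fixed number of counting beads to each tube to track recovery.
4. Check that the cytometer distinguishes living beta cells, living non-beta cells and dead cells. A heat-killed aliquot should appear in the dead gate.
5. Calculate survival for each type as living events per bead in the treated tube divided by living events per bead in the vehicle tube. Don't assign identities within the dead gate, as dying beta cells stop showing tdTomato.
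6. Select a concentration that lowers beta-cell survival while non-beta survival holds steady. Reduce it if both decline. Avoid splitting the difference at 1.25 mM without counting, because selectivity between 1 and 1.5 mM is an open question.

Don't assume that 1 mM eliminates the beta cells. Your counts will show how many remain for analysis. Also, non-beta cells could respond to DNA damage without dying, so use the sorter to isolate living beta cells for your extracts.

If the titration confirms selectivity, run the study at 1 mM, with vehicle islets sorted in the same way.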